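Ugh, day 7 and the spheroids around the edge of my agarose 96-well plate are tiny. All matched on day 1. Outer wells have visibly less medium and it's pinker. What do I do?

That's almost certainly evaporation. The outer wells lose water, which concentrates salts and slows growth, and the pinker color means their pH has risen too.

For this plate, exclude the outer ring and analyze the inner 60 wells, after checking that the second ring matches the center. Fresh medium may restart growth at the edge, but those spheroids won't be comparable. If a treatment or control sat only in edge wells, repeat that comparison.

For the next plate:

- Fill the 36 outer wells with 200 µL of sterile PBS or water, and randomize conditions across the rest.
- Use 150 to 200 µL of medium if the agarose leaves room, and replace half every two to three days.
- Keep the incubator pan full and put the plate toward the back, away from the door and fan.
- Keep imaging sessions short, since medium turns alkaline quickly in room air.

You can check the fix with a cell-free plate by comparing the volume left in corner and central test wells after a week. If they still differ by more than about 10%, add a breathable seal or use a loosely covered box with a dish of sterile water. If you need all 96 wells, plates with a fillable moat are worth buying.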